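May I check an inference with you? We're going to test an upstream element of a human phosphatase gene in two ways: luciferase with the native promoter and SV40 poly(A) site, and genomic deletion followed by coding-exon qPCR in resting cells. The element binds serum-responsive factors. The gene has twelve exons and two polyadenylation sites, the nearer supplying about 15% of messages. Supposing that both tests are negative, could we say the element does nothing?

Your two tests share a blind spot: one replaces a potentially regulated step with a saturated version, and the other pools that step's alternative products. Agreement between methods says little about a change that neither can register.

The step in question is cleavage of the transcript's 3′ end. An enhancer can make a weak polyadenylation site work better, giving more mature reporter mRNA from the same amount of transcription, and your little-used proximal site is a candidate. SV40 leaves almost no unprocessed RNA to rescue. Meanwhile, coding-exon primers count long and short messages alike, so even a large switch could pass unnoticed. You might dismiss a functional element when you had merely failed to detect transcriptional enhancement.

To go further, add a second reporter pair, with and without the element, in which about 100 bp around the proximal site entirely replaces SV40. Divide the element's fold effect in that pair by its fold effect in the SV40 pair to estimate the processing change. Report the proximal pair's own fold change too, because a drop with SV40 alone inflates the ratio. In deleted and parental cells, measure long isoform relative to total mRNA, both at rest and after serum stimulation.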